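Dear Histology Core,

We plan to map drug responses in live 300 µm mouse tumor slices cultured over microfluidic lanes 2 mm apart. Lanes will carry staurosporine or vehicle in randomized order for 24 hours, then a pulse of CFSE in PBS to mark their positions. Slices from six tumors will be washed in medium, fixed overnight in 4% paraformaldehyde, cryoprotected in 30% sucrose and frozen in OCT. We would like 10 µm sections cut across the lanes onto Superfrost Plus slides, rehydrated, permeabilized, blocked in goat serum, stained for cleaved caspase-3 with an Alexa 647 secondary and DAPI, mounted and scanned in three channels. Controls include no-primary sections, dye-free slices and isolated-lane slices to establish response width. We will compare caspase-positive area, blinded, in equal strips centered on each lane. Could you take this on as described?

Everything here depends on finding the lanes again after sectioning, so let's trace the marker through the workflow. CFSE enters cells as its diacetate, becomes fluorescent through esterase activity, and attaches covalently to protein amines. Delivering it in PBS avoids competing amines, and the medium wash quenches leftover reactive dye. Paraformaldehyde then fixes the labeled proteins in place, so we have little reason to expect sucrose, OCT or detergent to erase the stripes.

A more serious question is whether tissue will still label after 24 hours of staurosporine. Cells that have lost membrane integrity will label poorly, so drug lanes may be dimmer. However, surviving and early apoptotic cells retain esterase activity, and we only need each stripe's position. The known 2 mm spacing and the vehicle lanes let us place a faint one, while equal strips keep brightness from determining the area we score.

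Could drug reach neighboring lanes? A small molecule might spread roughly hundreds of micrometers to a millimeter through tissue in a day, with binding slowing it down. That could matter, but the isolated-lane slices measure the response width directly. Cutting across the lanes also shows us how the response falls with depth, and the vehicle strips capture apoptosis caused by slicing and culture.

For detection, DAPI, fluorescein and Alexa 647 are well separated. Fixation and tumor necrosis can add green autofluorescence, which the dye-free slices will reveal. Endogenous mouse immunoglobulin is unlikely to trouble us with the usual rabbit primary, and the no-primary sections would show any secondary binding. Because CFSE comes after treatment and goes into every lane, it is also unlikely to create a false drug response.

Yes, we can take this on and go ahead as described. I'm fairly confident the lane marks and the caspase epitope will both survive processing, and the remaining risks of faint stripes and lateral spread are covered by your layout and existing controls.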